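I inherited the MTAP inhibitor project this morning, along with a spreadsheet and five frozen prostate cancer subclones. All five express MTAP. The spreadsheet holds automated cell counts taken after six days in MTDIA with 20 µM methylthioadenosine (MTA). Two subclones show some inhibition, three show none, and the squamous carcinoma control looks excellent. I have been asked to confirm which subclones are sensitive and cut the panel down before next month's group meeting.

I need to run at least 12 days of treatment with added MTA before cutting anything. Any of the three flat subclones could have a nanomolar IC50 by then. The squamous control reassures me about the drug stock, but its speed says nothing about theirs. For now I will mark them as unresolved.

I will titrate widely upward from 1 nM in 0, 10 and 20 µM MTA, each with its own drug-free wells. Medium and compounds will need replacing every two days. On days 4, 8 and 12, I will count a sample and give the remaining cells more room. Once I have adjusted for sampling losses, I can read each IC50 where treated counts are half the MTA-only counts, noting the day and MTA level.

An early MTAP blot is tempting, since extra enzyme might explain a lag, but it would only be suggestive. Twelve days is itself thinly supported, so I will leave time to extend falling curves and repeat odd ones. Only subclones that never respond get dropped or become negative comparators.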